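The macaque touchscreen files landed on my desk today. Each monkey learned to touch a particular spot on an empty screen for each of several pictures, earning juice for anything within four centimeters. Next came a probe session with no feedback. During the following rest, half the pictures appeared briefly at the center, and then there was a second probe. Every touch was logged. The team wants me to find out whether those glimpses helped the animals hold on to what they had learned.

A learner rewarded for being roughly right can settle on a slightly wrong location and keep it. That is well supported in people, though I'll have to check it in these monkeys. A central picture says nothing about the target, so whatever it reactivates is presumably the animal's own spot.

That makes the first probe touch my natural reference. Suppose a touch starts 2.4 centimeters off and later shifts 1 centimeter at right angles. Its error becomes 2.6, so I'd see only a fifth of the movement. Regressing out the first error wouldn't help, because the direction is already gone.

I'll begin by removing probable guesses, meaning first-probe errors more than two standard deviations above that monkey's mean. Then I'll match shown and unshown pictures on first-probe error.

For each picture I need two numbers. Calling the touches (x1, y1) and (x2, y2) and the target (xs, ys), drift is sqrt((x2 − x1)² + (y2 − y1)²), and error is sqrt((x2 − xs)² + (y2 − ys)²). I'm committing now to drift as the main outcome, with error second.

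While the conditions are still pooled, I'll see whether most monkeys have lower mean drift than mean error. If they don't, the offsets may just be sloppy reaching, and error is safer.

Only then will I take unshown minus shown mean drift for each animal and test it against zero. A positive difference would suggest that the glimpses steadied memory.

Random jabs could distort those averages, so I'll also fit a two-dimensional Gaussian plus a uniform density of 1/screen area, pooling animals if trials are scarce. Touches more probably from the Gaussian count as remembered. I'll compare those rates between conditions, centering first on the earlier touch and then on the target.

The team gets both scores. A monkey can be consistently wrong, and the evidence is too thin for me to promise that drift will be more sensitive.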